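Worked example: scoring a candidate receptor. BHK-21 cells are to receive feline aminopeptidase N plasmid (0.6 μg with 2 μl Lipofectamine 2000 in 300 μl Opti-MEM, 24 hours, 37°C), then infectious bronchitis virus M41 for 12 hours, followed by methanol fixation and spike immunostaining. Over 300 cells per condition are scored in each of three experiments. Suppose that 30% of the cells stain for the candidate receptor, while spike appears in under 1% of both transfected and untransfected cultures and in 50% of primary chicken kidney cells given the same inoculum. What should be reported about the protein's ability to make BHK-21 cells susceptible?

Spike staining at 12 hours mainly reflects newly made viral protein, so it requires both entry and viral gene expression. The 50% staining in chicken kidney cells shows that the inoculum, timing and antibody work. If the 30% of cells expressing feline aminopeptidase N became similarly susceptible, roughly 15% of the culture would stain, or about 45 cells per 300. If the protein did nothing, both BHK-21 cultures would remain at background, as observed.

Lipid and plasmid DNA could provoke an antiviral state that hides receptor activity. However, this would have to suppress infection more than fifteenfold, and BHK-21 cells have a notoriously weak interferon response and routinely support virus growth after transfection. Masking on that scale is unlikely.

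A signal could also be hidden if the protein never reached the surface, since staining after methanol fixation includes intracellular protein, or if M41 met a block after entry. Neither is especially likely to explain the result: aminopeptidase N normally traffics well in transfected cells, and BHK-21 cells can replicate the related Beaudette strain. Infection with a known user of this receptor, such as transmissible gastroenteritis virus, would strengthen a broader claim about receptor function, but the susceptibility question is already answered.

The report should state that feline aminopeptidase N expression did not detectably make BHK-21 cells susceptible to M41 under these conditions. Infection remained below 1% with or without transfection, despite 30% expression and 50% infection of the positive control. Very inefficient use, affecting roughly 3% of expressing cells or fewer, is not excluded.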